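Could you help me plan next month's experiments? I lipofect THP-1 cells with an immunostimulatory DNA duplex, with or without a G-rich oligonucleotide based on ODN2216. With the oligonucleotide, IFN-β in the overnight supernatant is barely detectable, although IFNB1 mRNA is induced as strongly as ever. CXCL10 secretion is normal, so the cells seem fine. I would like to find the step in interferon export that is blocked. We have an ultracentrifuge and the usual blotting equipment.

Your interferon protein has fallen while its mRNA has not, and your only evidence of healthy cells is CXCL10. That chemokine can escape the global translational shutdown that such DNA causes in monocytic cells, so measure translation before studying export.

Compare untreated cells, duplex plus oligonucleotide, and duplex plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability in each.

Make polysome profiling your main experiment. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Collect four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates selective escape.

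Try several oligonucleotide batches, since some also lower interferon mRNA and CXCL10. If translation proves normal, return to export by measuring interferon in lysates, with brefeldin A as a positive control for retention.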